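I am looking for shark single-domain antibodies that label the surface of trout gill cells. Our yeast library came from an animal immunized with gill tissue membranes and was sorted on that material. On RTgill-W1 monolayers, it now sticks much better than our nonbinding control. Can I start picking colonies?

Picking now could give you mostly extracellular matrix binders. Tissue membranes and monolayers can both contain matrix, and your control cannot reveal which component holds the yeast. Restart from the sorted pool. In every round, including the first, incubate yeast for two hours at 4°C on RTgill-W1 cultures decellularized without enzymes, then pan the unbound fraction on live cells. Collagen alone lacks too many antigens to substitute. Calculate recovered over applied for each surface, and pick once cells far outperform matrix. Evidence is limited, so check your picks on both.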